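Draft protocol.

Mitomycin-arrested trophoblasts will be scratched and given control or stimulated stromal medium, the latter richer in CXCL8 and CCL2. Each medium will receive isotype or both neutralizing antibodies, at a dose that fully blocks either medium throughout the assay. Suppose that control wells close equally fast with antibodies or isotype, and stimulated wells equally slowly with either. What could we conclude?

Comments. Unequal proliferation is the usual objection, but the cells are arrested.

The design removes a signal entirely to test its excess. That can disguise a rescue when cells need a little of it, as trophoblasts probably do with these chemokines in some cultures. Antibody must then be titrated to spare the baseline.

Such a need would show as slower control wells under full blockade. Yours would be unaffected, so saturation is reasonable and the negative result can be read normally.

1. Keep the single dose, with isotype matched for total IgG.
2. Compare percentage closure across independent batches.
3. If the pattern holds, conclude that the raised chemokines aren't required for the slowing, and investigate other mediators.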